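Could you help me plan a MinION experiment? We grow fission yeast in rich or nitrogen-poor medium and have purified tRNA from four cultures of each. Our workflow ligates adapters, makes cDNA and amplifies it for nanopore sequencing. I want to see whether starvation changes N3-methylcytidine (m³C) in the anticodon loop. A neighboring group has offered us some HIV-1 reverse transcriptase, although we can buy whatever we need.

I would buy ProtoScript II. Your sequencer sees only DNA, so reverse transcription determines the signal. You might expect an M-MuLV derivative to stall where the error-prone HIV enzyme carries on, yet at m³C it tends to stop less and leave slightly more mismatches. RT-1306's talent for m¹A is no reason to prefer that enzyme either.

Add synthetic m³C RNA, ligate the 3′ adapter, and give two-thirds of each sample AlkB D135S for two hours at 25 °C. Keep the rest as untreated replicates. Run ProtoScript II in its own buffer with 1 mM dNTPs and 10 mM DTT at 42 °C for an hour, then 35 °C for 16 hours. Attach the second adapter to the cDNA.

Compare non-C fractions between media at sites where AlkB at least halves them, treating differences as relative. Begin with 20 reads and 20% mismatches, adjusting for nanopore errors at unmodified cytidines.

The ranking comes from one sequence context and may depend on buffer. To check it, compare each enzyme's mutated read-through count over all spike-in reads reaching the site.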